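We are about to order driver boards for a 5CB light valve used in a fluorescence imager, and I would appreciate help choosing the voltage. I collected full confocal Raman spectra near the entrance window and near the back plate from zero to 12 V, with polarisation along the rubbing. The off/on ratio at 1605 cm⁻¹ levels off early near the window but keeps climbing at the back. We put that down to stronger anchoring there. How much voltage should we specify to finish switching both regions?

Normalise each spectrum to the 625 cm⁻¹ band of 5CB, and choose the voltage from the corrected curves. Switching alters the refractive index, which displaces and distorts the focus. The collected signal therefore varies with both voltage and depth. Your continued climb at the back may be mostly optical, however well anchoring seems to account for it, and could lead you to buy an unnecessarily powerful driver.

Take S as the 1605 cm⁻¹ area and N as the 625 cm⁻¹ area. For each position and voltage, compute R = (S_off/N_off)/(S_on/N_on), carrying the noise in N into the error bars. Confirm on a uniform, untwisted cell that rotating the polarisation leaves N unchanged, since the correction depends on this.

Specify the lowest voltage at which R has levelled off at both positions, plus your normal margin. At that voltage, spectra at 0° and 90° polarisation should coincide. Allow extra voltage for the back only if its lag persists in R. A thin anchored layer may remain unresolved, so check the valve's contrast before ordering.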